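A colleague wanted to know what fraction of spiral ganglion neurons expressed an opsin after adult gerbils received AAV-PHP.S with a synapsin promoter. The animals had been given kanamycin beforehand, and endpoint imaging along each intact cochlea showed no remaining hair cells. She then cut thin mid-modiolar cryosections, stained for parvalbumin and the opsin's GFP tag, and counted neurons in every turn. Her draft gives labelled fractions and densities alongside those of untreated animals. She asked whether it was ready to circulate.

Her approach is suitable. The concern with this vector arises when inner hair cells are present, because they can express the transgene despite the neuronal promoter. A thin cut through the modiolus meets only a few of them, making their labelling easy to overlook. Such ears call for thick sections, about 220 µm, taken perpendicular to the modiolus so that the row can be scored along with its neurons.

These ears have no hair cells, and she established that along the whole cochlea, independently of her sections. There is therefore no row to undersample and no hair cell population to carry the opsin. Changing the cutting plane to search for one would add work without changing her answer.

Mid-modiolar cryosections show the ganglion in each turn and serve well for the count she wants. She should keep her calculation of GFP-positive neurons divided by all parvalbumin-positive neurons, describing it as transduction among survivors. Her comparison of densities with untreated animals already shows any neuronal loss. The draft can go out as planned.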